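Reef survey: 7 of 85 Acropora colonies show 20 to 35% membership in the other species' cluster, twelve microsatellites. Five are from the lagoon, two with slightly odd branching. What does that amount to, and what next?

You have seven candidates for mixed ancestry, about 8% of the sample. Hybridisation is well known in Acropora, and 20 to 35% would fit backcrossing, but twelve microsatellites can give pure colonies similar scores. Branching varies with water movement, so the odd shapes add little.

I'd work through it in this order:

1. Compare multilocus genotypes for clones. The five lagoon colonies could be fragments of one individual, so keep one per genet and rerun.
2. Inspect the traces for missing loci, null alleles and extra peaks, then re-extract the seven. Extra alleles can indicate chimeras or contamination.
3. Get credible intervals on membership and try K from 2 to 5. A separate lagoon cluster would suggest local structure or a cryptic species, both common in this genus.
4. Simulate pure colonies, F1s and backcrosses from good references and analyse them identically. If pure colonies reach 20% about as often as yours do, you have no evidence of hybrids.
5. If the signal holds, SNP genotype the candidates plus about 20 of each species, covering both habitats. First backcrosses should be heterozygous at roughly half the diagnostic sites.

On your next visit, tag and photograph the seven, sample their neighbours and record spawning times if possible. For now, report them as putatively admixed.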